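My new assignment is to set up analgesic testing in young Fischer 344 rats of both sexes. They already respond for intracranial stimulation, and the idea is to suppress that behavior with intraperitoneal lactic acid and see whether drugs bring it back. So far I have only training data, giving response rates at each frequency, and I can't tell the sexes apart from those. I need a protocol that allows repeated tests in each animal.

My first instinct is to use one concentration throughout, but training data tell me nothing about acid sensitivity. Females may need only a third of what males do. A low shared concentration could make a feeble drug look selective for males. A high one could harm the females: 5.4% can all but end their responding, which may still be depressed two weeks afterward. Setting the stimulus by sex is my priority.

1. I'll fit sigmoid frequency-rate curves for maximal rate, Rmax, and the frequency giving half of it, EF50. Both must hold within 15% of their means over five sessions.
2. I'll pilot increasing concentrations at 1 ml/kg in a few rats of each sex. I expect moderate to severe depression around 1.8% in females and 5.4% in males. Females won't receive 5.4%.
3. For each session, I'll calculate Rmax before minus Rmax after, and log EF50 after minus log EF50 before. Positive numbers mean depression. I need both, since female Rmax can drop while EF50 stays put.
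4. I'll pick the pair of concentrations that lowers Rmax partially and about equally.
5. Before every retest, I'll require the rat's original baseline. Otherwise my subtractions could mask persistent depression.
6. I'll counterbalance treatments and test reversibility with ketoprofen, 3 mg/kg subcutaneously, 30 minutes ahead of acid. It should chiefly restore Rmax.
7. I'll analyze each sex alone, since sex and concentration will be confounded, and state acid strength beside efficacy. A drug that works against 1.8% in males could fail against 5.4%.

These figures rest on one laboratory and strain, and others' results are mixed, so my pilot must check them. Evidence on failed recovery is especially thin, with its cause and full duration unknown. An approximate behavioral match also won't establish equal pain or inflammation. I'll recalibrate if we change strain, age or behavior. If we ever ask about acid sensitivity itself, I'll compare the sexes at identical, tolerable concentrations.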